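A straight seam across the full width is what marks a properly fused pair of shells in a plant geminivirus. Mutants that can't fuse them still yield shells lying two by two, probably held by DNA. If I counted pairs without checking seams, I'd call a failed assembly normal.

I've also been reading about inner hair cells in the ears of FVB/NJ mice. Their tops grow a knob in healthy adulthood, and nobody knows why. From the surface it resembles pathological swelling, so ambiguous cases need their interiors examined.

I see no common mechanism, only a common mistake, which is trusting the exterior to identify the object.

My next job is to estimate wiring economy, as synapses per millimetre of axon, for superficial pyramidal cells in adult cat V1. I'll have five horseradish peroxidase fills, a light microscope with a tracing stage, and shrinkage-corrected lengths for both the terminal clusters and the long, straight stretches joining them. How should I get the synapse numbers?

All I'll see is beads on a thread, which are exteriors again. Whatever fattens the thread will look like a bouton, just as any pair looked fused and any knob diseased. My equivalent of the seam is vesicles facing a postsynaptic density, and light won't resolve that. Accepting every bead would make the wiring seem too economical.

Neither reading tells me where or by how much. That comes from the known ultrastructure: nearly all cluster beads are synaptic, but only about half of those on linking stretches are, the others enclosing mitochondria without vesicles.

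So I'll keep two tallies and write down the smallest bead I accept. I'll multiply by 1 for clusters and 0.55 for links before dividing by length, and bracket the linking estimate using 0.4 and 0.7.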